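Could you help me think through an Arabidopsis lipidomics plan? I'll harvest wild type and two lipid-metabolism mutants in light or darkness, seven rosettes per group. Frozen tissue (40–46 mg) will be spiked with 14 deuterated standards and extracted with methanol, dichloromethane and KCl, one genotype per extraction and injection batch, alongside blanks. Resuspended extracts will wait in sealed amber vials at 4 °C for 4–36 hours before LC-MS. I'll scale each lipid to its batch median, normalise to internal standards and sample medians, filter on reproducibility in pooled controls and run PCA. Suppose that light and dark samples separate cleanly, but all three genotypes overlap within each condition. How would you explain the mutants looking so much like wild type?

Before reaching for biology, I want to follow a real genotype difference through the processing. Each batch contains one genotype, so a lipid's batch median is also its genotype median. If a mutant has three times as much of a lipid in both conditions, its median triples too, and dividing by it removes the difference entirely. Light and dark samples share each batch, so their contrast survives. Later normalisation cannot restore what was divided out, and filtering on pooled controls will not rescue it. Only a changed light response could still distinguish the mutants.

Could instrument drift be hiding them instead? It would have to swamp the mutant effects despite the internal standards, while sparing the light effect. That seems unlikely, and batch offsets in this design would tend to separate genotypes artificially.

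I would therefore explain the overlap as a product of batch-median scaling, which would produce it even with strongly altered mutants. At most, it suggests broadly similar proportional responses to light.

I would spread all six groups across extraction batches, randomise injection order and correct drift using one common pool injected throughout. If the data already exist, I would return to the raw areas, normalise to internal standards and tissue mass, and omit batch-median scaling. A common pool run in every batch could correct injection offsets, but genotype would remain confounded with extraction batch, so differences would need confirming in a mixed batch.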